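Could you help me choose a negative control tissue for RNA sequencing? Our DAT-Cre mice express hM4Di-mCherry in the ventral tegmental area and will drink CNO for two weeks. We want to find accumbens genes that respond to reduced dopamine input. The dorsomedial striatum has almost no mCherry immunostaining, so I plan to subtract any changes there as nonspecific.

That subtraction could remove real dopamine effects. Your stain locates receptor, and axons carrying undetectable amounts can still lose output when CNO inhibits their cell bodies.

Before collecting tissue, map unfused mCherry in mice with matched vector, injection and expression conditions. Confirm similar midbrain labeling, then stain and image both groups identically. Evidence for the mismatch is only qualitative, so you need your own comparison. Treat everything either label reaches as potentially affected. Choose a control outside that territory, and measure dopamine release there with and without CNO before calling it spared.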